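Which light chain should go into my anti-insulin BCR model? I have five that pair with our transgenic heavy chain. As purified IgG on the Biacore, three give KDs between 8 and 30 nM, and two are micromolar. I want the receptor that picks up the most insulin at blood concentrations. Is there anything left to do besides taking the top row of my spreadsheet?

Yes, because your three nanomolar clones are effectively still tied. SPR separates strong binders from very weak ones, but an antibody that looks severalfold worse as IgG can hold insulin much longer on a B cell. That can happen with monomeric antigen and identical receptor density. The evidence is narrow and the cause unknown, so test your own panel.

Transduce each light chain into IL-7-cultured marrow from RAG-deficient mice carrying your heavy chain, and include a nonbinder. Stain surface immunoglobulin with a Fab, and apply one narrow gate to every sample.

Titrate singly biotinylated insulin from 0.1 nM to 10 µM, including mouse insulin and remembering that it self-associates at micromolar doses. Repeat with unlabeled insulin, detected with a noncompeting antibody after quick, equally timed washes. Occupancy is (signal − background)/(saturated signal − background).

Next, load labeled insulin, add excess unlabeled insulin, and fit the decline to background + amplitude × exp(−koff × t). The half-life is 0.693/koff.

Take the light chain with the best occupancy near blood concentrations, using half-life as support, even if the Biacore placed it third.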